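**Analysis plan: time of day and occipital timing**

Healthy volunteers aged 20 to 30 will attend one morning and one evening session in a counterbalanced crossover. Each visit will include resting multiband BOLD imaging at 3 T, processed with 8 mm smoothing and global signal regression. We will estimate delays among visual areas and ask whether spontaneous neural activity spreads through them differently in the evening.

BOLD delays arise through vascular responses whose timing differs regionally. In healthy visual cortex, these differences can generate much of the resting pattern, and global signal regression cannot be relied on to remove them.

Because laboratories' results differ, both visits will include wide-field checkerboard blocks that drive visual cortex simultaneously. Within the activated region, we will center each visit's task and resting lag maps, correlate them and compare magnitudes. We expect resemblance, around r = 0.6. Wherever magnitudes also agree, we will report delays as possibly hemodynamic and make no claim about neural spread.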